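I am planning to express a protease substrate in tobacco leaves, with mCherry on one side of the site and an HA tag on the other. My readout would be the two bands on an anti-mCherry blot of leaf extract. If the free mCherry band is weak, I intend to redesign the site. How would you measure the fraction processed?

Probe the HA side too. For mCherry–YFP reporters in virus particle lysates, anti-mCherry indicates several-fold less cleavage than anti-GFP, and a transfer-free assay favours the higher estimate. Whether leaf extracts behave similarly isn't established.

Run a partly processed extract twice, probe with anti-mCherry and anti-HA, and compare product/(product + uncleaved) below saturation. A much lower mCherry value means you have the discrepancy too. Meanwhile, use that ratio for broad trends, allowing that it may greatly understate processing. Postpone the redesign until you have checked HA and a transfer-free readout.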